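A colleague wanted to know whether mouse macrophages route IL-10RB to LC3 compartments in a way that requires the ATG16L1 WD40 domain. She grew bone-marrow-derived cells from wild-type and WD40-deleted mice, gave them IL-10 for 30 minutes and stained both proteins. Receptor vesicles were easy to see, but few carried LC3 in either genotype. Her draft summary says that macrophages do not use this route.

That summary would mistake an insensitive assay for an absent pathway. IL-10RB probably passes through LC3 compartments so quickly that few vesicles are caught there, even when delivery is normal.

She should repeat the experiment after one to two hours in complete medium with 75–100 nM bafilomycin A1, leaving it present during 30 minutes with 50 ng/ml IL-10. Macrophage researchers may object that the drug blocks LC3-associated phagocytosis, which also needs WD40. That sensitivity does not extend to every WD40-dependent readout, and for IL-10RB the drug exposes both the overlap and the genotype difference.

After five minutes in 100% methanol at −20°C, she can stain and record each cell's LC3-positive fraction of receptor vesicles, with total vesicles listed separately. Ordinary autophagosomes will accumulate too, so she should include drug-only cells and estimate coincidence by shifting one channel.

Support for this approach comes from engineered cells with ectopic LC3B, so she must test exposure times in her own two genotypes. If they never separate, the question remains open.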